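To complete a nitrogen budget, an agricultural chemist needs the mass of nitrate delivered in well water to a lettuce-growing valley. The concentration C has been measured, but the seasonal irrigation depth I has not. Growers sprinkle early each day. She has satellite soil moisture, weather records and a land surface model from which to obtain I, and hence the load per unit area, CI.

Fitting a constant inflow is customary, but it ignores that pulses can sustain wetter modeled soil for equal water.

Let m(I) be mean moisture at observation times under constant inflow. Pulsed fields show m(I) + δ. Fitting requires m(Î) = m(I) + δ, so Î − I ≈ δ/S, where S = Δm/ΔI. The load's excess is Cδ/S.

Even δ = 0.01 cm³/cm³ can add 20% or more, and loads may be inflated by half despite excellent correlation. Therefore, remove δ by fitting with the real sprinkler hours. Evidence varies between sites, so calculate δ and S in your model.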